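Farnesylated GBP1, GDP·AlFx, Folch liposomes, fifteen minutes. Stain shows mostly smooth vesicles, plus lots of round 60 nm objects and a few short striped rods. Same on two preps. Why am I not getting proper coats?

The likeliest cause is the Folch lipid, which GBP1 can bind poorly, assembling on itself instead. Your round objects and rods match free discs and their stacks, with the farnesyl tails buried inside, so your protein and activation chemistry look fine. With GDP·AlFx these assemblies are stable, and waiting longer is unlikely to help.

Switch to brain polar lipid extract, or add 25% cholesterol to your Folch. Negative charge does not ensure binding, so adding PS or PI(4,5)P2 is unlikely to help. This lipid preference varies between labs, so check it by running your current liposomes alongside.

Also check the order of addition. Mix protein and liposomes in buffer containing magnesium, AlCl3 and NaF, then add GDP last, so that membrane is available as the tails emerge.

Should coats remain rare, there may be too much protein for the membrane surface. Try 2, 5 and 10 µM GBP1 against 1 mg/ml lipid, freshly extruded through 50 or 100 nm pores, since multilamellar vesicles hide most of their lipid. Adding protein in several small portions may also help.

Stain can also flatten vesicles and disrupt coats. To distinguish that from poor binding, float the sample through sucrose with GDP·AlFx and magnesium in every layer. Pelleting would mislead you because free polymers sediment too. If protein floats with the lipid, go straight to cryo and look for a radial fringe about 30 nm deep. Expect some bare vesicles beside fully coated ones even in a good sample.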